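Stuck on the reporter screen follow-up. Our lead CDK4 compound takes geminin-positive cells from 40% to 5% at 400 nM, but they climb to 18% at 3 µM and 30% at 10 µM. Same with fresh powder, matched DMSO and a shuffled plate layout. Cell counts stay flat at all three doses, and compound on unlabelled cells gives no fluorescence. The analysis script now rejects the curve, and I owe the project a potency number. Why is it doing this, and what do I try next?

The likeliest explanation is that your compound hits a second target at micromolar doses. At 400 nM, cells collect in G1 and lose geminin. Higher up, some stall in S or G2 and stay geminin-positive without dividing, which fits the flat counts. CDK2 and CDK1 are plausible candidates, since even several-hundred-fold selectivity can run out at these doses. Your controls make a handling or fluorescence artefact unlikely, and the script is probably rejecting a U-shaped curve because it expects a single sigmoid.

For potency, fit only the descending limb and report it as the IC50 for loss of geminin-positive cells, stating the fitted range and the rebound from 3 µM. If you lack points on that slope, say provisionally that it's below 400 nM, and run ten threefold dilutions down from 1 µM. Confirm with phospho-RB Ser807/811 over the same range.

To explain the rebound, run vehicle, 400 nM, 3 µM and 10 µM with a 30-minute EdU pulse and a DNA stain, including about 500 nM palbociclib as a clean G1 control. Then look at the geminin-positive cells:

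- If they're 4N, or between 2N and 4N with little EdU, that supports the off-target stall. Phospho-histone H3 and γH2AX will help distinguish mitotic arrest and DNA damage.
- If they're 2N and EdU-negative, the reporter may be accumulating in G1 because its degradation is impaired. Check endogenous geminin and cyclin A, and use EdU for potency instead.
- If they're incorporating EdU normally, they may be cycling while others die. Add a death marker, and check for precipitate lowering the effective dose.

Your existing images may give a first answer today if they include a DNA stain, so plot integrated nuclear intensity against geminin. Also try the same doses on an RB-deficient line. CDK4 inhibition needs RB to arrest cells, so any dose that substantially slows that line is probably hitting something else.

If the stall is confirmed, send the compound for a kinase panel at around 3 µM, and get Ki values across the CDK family on one platform to narrow down the culprit. Meanwhile, keep mechanistic work near 400 nM, and give the chemists the rebound concentration too, as it helps define the usable window. Twofold steps between 400 nM and 3 µM will locate it.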